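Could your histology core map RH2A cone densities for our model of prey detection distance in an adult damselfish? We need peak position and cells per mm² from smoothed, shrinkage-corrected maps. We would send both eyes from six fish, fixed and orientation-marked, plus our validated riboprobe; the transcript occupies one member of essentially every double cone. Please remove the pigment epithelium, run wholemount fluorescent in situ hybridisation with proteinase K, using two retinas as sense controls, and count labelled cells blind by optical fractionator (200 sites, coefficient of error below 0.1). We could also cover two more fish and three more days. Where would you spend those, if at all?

Ten mapped retinas from six fish, counted blind at 200 sites each, should locate a substantial peak and show how it varies between animals. Orientation marks and shrinkage correction cover the main geometric errors, so two more fish would buy only a modest gain in precision.

If a convincing peak appeared, what else could have drawn it? Uneven probe access, residual pigment or patchy proteinase K damage could make the best-labelled region look the densest. Sense controls reveal background, but cannot reveal cones that failed to label. And if the map came out flat? Weak labelling where the retina is thickest and most crowded could have hidden a real peak. These are only risks, though the extra days could easily go on titrating digestion against them.

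But what does the label tell us that the tissue does not? You already know that RH2A occupies one member of essentially every double cone. Its cell density is therefore, for your purposes, the density of double cones. Those are readily distinguished from single cones in a cleared, unstained wholemount, where their paired inner segments form a regular mosaic. A perfect hybridisation would reproduce that count, and an imperfect one would probably fall below it.

Would anything your model needs be lost? The probe would matter if expression were confined to a regional subset of double cones, which your information excludes. Expression level could matter for spectral sensitivity, but you have asked for position and cells per mm². Omitting digestion and hot hybridisation also spares the tissue some distortion and frees the two control retinas for mapping.

I would spend neither the extra fish nor the extra days, and would drop the hybridisation. Send the twelve fixed, marked eyes and keep the riboprobe. We would remove the pigment epithelium, mount the retinas photoreceptor side up, and count double cones under differential interference contrast with your blind fractionator design, reporting one RH2A cell per pair on the smoothed, shrinkage-corrected maps.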